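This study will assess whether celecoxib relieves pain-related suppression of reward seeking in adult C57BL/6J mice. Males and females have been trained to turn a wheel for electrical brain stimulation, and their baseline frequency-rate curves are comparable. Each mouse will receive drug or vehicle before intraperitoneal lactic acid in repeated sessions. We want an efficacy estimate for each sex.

Acid concentrations will be fixed separately by sex before efficacy testing, because comparable baselines can hide unequal sensitivity. Female Fischer 344 rats need roughly a third of the male concentration, and the male level may depress their responding for two weeks or longer. That evidence is limited and other laboratories' results vary, so we will check in mice without borrowing the concentrations or the ratio.

Sigmoid fits will supply maximal rate (Rmax) and half-maximal frequency (EF50), each required to stay within 15% of its mean for five sessions. A few mice per sex will then receive ascending concentrations, starting low. We will score pre-injection minus post-injection Rmax and post-injection minus pre-injection log EF50, choosing concentrations that yield similar, partial Rmax losses. Otherwise, celecoxib could appear selective for whichever sex was challenged less.

Treatments, including a positive control analgesic, will be counterbalanced. Retesting will require recovery to the original baseline, since daily change scores miss persistent deficits. Efficacy will be estimated within sex and reported with the concentration, without claiming equal pain.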